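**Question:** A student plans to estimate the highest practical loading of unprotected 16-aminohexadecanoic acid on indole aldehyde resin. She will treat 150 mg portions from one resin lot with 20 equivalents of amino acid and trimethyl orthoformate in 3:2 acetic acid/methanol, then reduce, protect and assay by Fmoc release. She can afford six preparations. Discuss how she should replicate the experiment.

**Model answer:** All six preparations share an auxiliary reagent that removes water by reacting with it. If such a reagent also depletes a reactant, every replicate falls short together, and averaging cannot reveal the bias.

Orthoformate gives reduced loading in this system, perhaps through amine consumption or acetal formation. She could therefore obtain close agreement and report a ceiling that is much too low.

She should replicate a better method. Despite the acid, 3 Å sieves give approximately three times the loading, though the factor may depend on chain length. Each portion needs 5 g of sieves in place of orthoformate, in 12.5 mL of the same solvent, for 18 hours at 37 °C. The sieves are removed before an 18-hour reduction with 30 equivalents of NaBH3CN, vented in a hood. She should run two such preparations on each of three days, and report the mean and spread from dry, dust-free resin.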